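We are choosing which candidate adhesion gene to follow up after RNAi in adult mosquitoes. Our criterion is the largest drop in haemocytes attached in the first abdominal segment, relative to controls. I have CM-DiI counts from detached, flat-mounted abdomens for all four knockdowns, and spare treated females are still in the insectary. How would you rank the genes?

Rank them on new counts from your spare females, left whole. Detaching the abdomen ruptures flight muscle, which picks up CM-DiI and obscures first-segment haemocytes, so a rough dissection could pass for a strong knockdown effect. Label the live females, immobilise them with cold, move the wings aside and count through the dorsal cuticle without squashing the thorax. Use identical boundaries for knockdowns and controls, and postpone any cutting until afterwards. Then order the genes by the ratio of knockdown mean to control mean, with confidence intervals. No standard multiplier will repair the earlier counts.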